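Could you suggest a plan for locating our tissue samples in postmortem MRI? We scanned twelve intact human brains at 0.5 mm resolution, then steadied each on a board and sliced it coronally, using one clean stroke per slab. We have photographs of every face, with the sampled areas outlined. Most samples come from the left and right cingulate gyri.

Steadying a brain on a board leaves its hemispheres free to part and, apparently, shear front to back. One stroke can therefore expose two MRI depths, right where you sampled. Make a 3D mask for each hemisphere and register to each separately. Finish both fits by moving about 32 control points along all three axes simultaneously, permitting at least 6.5 mm through the plane. Combine them as wT_left + (1 − w)T_right, tapering w from one to zero across the midline. The benefit rests on visual judgment, so verify it against landmarks withheld from fitting.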